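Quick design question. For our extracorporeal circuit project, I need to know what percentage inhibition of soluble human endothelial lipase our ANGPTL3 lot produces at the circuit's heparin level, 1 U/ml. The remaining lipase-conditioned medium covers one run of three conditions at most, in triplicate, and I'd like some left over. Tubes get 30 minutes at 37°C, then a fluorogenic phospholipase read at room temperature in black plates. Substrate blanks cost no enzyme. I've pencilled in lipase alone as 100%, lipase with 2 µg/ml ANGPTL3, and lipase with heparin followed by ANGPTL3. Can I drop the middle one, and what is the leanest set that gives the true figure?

A percentage inhibition compares two tubes that differ only in the inhibitor. Your question concerns what ANGPTL3 does when heparin is already present, so it helps to look at what would remain after dropping the middle condition. You would have lipase alone against lipase with both heparin and ANGPTL3. Two things change, and crediting the whole difference to ANGPTL3 assumes that heparin does nothing to the reading by itself.

That could be true, since there are no cells here from which heparin could release extra enzyme. However, endothelial lipase binds heparin directly. Binding could stabilise it during 30 minutes at 37°C, keep it off the tube walls, or alter its contact with substrate. Imagine that lipase alone reads 100, heparin raises this to 130, and adding ANGPTL3 brings it to 90. You would report 10% inhibition when the true figure was about 31%. Those numbers are only illustrative, but even your three pencilled conditions could not reveal such an effect.

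The remedy is to put heparin in the reference tubes. Any weakening of ANGPTL3 by heparin is then properly part of the answer. Heparin-free tubes would tell you how much heparin changes the inhibition, which you have not asked. Reading at room temperature affects both groups alike, and spontaneous substrate breakdown is handled by your free blanks. Other phospholipases in the medium could dilute the percentage, but nothing stated suggests that they contribute appreciably.

Yes, drop the middle condition, and change the reference. Run two conditions in triplicate: lipase with 1 U/ml heparin plus ANGPTL3 buffer, and lipase with 1 U/ml heparin followed by 2 µg/ml ANGPTL3. Subtract matching enzyme-free blanks, then calculate inhibition as 100 × (1 − rate with ANGPTL3 / rate without). I am confident this is the right comparison, and it saves a third of your medium.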